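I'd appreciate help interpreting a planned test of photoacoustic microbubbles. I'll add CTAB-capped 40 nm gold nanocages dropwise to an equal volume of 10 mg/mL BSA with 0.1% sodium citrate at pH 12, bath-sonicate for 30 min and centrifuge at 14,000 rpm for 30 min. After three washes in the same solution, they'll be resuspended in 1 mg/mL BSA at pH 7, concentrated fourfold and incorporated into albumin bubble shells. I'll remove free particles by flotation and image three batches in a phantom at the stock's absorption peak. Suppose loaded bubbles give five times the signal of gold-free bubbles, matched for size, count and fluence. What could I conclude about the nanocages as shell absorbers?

Your signal comes from absorbed light becoming heat and then pressure. Albumin and gas absorb very little at typical nanocage wavelengths, so without gold your loaded bubbles should read like the controls. Matching size, count and fluence accounts for the bubbles' own contribution, and flotation should leave too few free particles to explain a fivefold difference.

I did consider whether alkali, sonication and repeated spinning could deform or aggregate the cages. Bath sonication is mild for 40 nm metal particles, gold tolerates pH 12, and excess albumin, strongly negative at that pH, coats and stabilises them as CTAB leaves. Some clustering is possible, but it would generally broaden or shift the resonance and reduce absorption at the stock's peak. It would take wholesale damage to make this a test of a different material, which is unlikely here. A spectrum of the coated particles would readily confirm that.

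You could conclude that the albumin-coated nanocages work as shell-associated absorbers, raising the photoacoustic signal about fivefold over gold-free bubbles at this wavelength and fluence. That comparison doesn't establish whether they outperform the same amount of free nanocages, but your conclusion doesn't depend on that.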